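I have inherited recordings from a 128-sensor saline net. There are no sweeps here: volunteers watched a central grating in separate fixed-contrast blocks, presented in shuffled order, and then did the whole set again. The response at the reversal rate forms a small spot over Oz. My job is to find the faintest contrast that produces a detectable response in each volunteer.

Detection depends on signal relative to noise, whatever the block order. Averaging all 128 sensors for my reference would barely touch the shared posterior background and could bring in jaw activity.

I'll fix bad sensors, locate those matching Oz, O1, O2, POz and Iz, and subtract their mean throughout. Oz becomes a rough Laplacian, losing some response but potentially much more noise. I'll score single sensors against neighboring frequency bins. Since I can't assume a gain with this net, I'll check z-scores and agreement between sets against the whole-head version.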